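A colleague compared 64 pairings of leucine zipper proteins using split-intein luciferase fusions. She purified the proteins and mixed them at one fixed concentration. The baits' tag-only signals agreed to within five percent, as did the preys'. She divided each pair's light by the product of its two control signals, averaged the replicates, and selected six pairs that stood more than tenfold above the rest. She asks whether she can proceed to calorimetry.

Her ranking is sound. Division can distort a screen when the control product varies widely and background rises less than proportionally with it, so that abundant proteins are overcorrected. Her tag-only signals are nearly identical, however, and every pair is divided by essentially the same number. A background line fitted to unrelated pairs would also apply an almost constant correction and select the same six. Differences of a few percent in the controls cannot explain a tenfold lead. She should keep the analysis and go ahead with calorimetry.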